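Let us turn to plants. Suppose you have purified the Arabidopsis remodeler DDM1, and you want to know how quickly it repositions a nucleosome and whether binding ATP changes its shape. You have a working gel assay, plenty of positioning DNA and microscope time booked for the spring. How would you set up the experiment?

Most of you would borrow some Xenopus octamer. Yet whose histones you use is itself a variable. Frog nucleosomes slow yeast INO80 some 45-fold and obscure its structural response to nucleotide, while leaving its sensing of linker length intact. That enzyme needs yeast H2A, H2B and H3, though it tolerates frog H4. One remodeler cannot tell us how DDM1 behaves, so make fully Arabidopsis nucleosomes too. Measure single-turnover sliding on both, holding DNA and conditions constant, and take the plant version to the microscope, with and without an ATP analog.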